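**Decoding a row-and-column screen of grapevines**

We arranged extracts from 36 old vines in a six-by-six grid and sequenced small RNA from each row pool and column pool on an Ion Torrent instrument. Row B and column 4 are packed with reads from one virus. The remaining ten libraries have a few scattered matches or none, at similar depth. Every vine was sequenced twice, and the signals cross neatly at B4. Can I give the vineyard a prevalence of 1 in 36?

**Accepted answer**

Run RT-PCR on all twelve pools, including the ten quiet ones, and then on each vine belonging to a pool that amplifies. Your count has to come from those individual tests.

Grid decoding works if any infected vine lights up its row and column. But viral small RNAs are made by the vine's silencing machinery, so their number reflects its response as well as its virus load. B4 could outproduce an infected neighbour by orders of magnitude. That neighbour contributes the same poor extract to both its pools and gets missed twice. Even a wholly infected row can look blank, and B4's signal cannot tell you otherwise.

Save what remains of each extract. Before ordering primers, compile targets from contigs in any library and from previous surveys of nearby vineyards, with newly described regional viruses in your database. Map all twelve libraries to each target, noting contigs, coverage and reads per million, which is the mapped fraction times a million. Any two of a contig, coverage above 60% and more than 200 reads per million make a reasonable flag, but assay every pool for every target regardless.

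At the bench, make sure the primers match your assembled variants and run known positives and negatives. Sequence the amplicons, since grape sequences can give convincing bands. Repeat unexpected positives from a new extraction to check for contamination. Then give the vineyard positive vines over vines tested, with a binomial interval. With only 36, testing them all keeps the denominator simple.

Plot the lengths of those scattered matches too. Plentiful, genome-wide 21–22 nt reads point to active silencing, although a thin mixture or a 24 nt peak doesn't clear a vine. Miss rates are poorly established, so compare the two assays on your own grid.

If PCR is impossible, report at least one infected vine and an undetermined total.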